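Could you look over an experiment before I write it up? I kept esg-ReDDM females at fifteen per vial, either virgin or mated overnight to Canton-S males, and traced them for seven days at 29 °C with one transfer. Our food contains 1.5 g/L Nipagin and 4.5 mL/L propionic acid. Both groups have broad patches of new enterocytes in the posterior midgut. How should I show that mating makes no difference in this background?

The customary move is to test the two groups and report the null, but that assumes your virgins were resting. Full renewal normally takes roughly four weeks, so extensive replacement in seven days suggests stress. Even your recipe can allow a microbial film in virgin vials, probably because no larvae disturb the surface. That stimulus can rival mating.

Start by recreating your virgin vials and checking each morning for a sticky sheen. If one develops, set up virgin and mated females under two regimes: your present one, and 3 g/L Nipagin with daily transfers. Equalise the solvent throughout. The higher concentration is only a practical starting point, so make sure it keeps food clean without reducing survival or laying.

Note every surface when you transfer. Commit now to omitting filmed vials from the final estimate, while reporting them separately by group. Score replacement and phospho-histone H3 at fixed times, and calculate ratios from vial means.

If cleaner conditions lower the virgins and uncover a difference, your first result probably reflected housing. Write up a null only with low, clean controls and an interval that rules out a meaningful effect.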